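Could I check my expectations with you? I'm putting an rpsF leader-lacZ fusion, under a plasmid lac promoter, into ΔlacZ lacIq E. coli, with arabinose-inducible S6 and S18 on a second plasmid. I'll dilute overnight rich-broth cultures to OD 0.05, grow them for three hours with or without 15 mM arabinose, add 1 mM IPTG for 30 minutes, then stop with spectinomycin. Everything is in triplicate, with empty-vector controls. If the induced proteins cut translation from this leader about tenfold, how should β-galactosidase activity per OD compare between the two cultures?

The main thing to weigh is enzyme made before repression begins, since β-galactosidase is stable and plasmid lac promoters leak. Here are some rough numbers, taking fully induced steady-state activity as 100. With a doubling time near 30 minutes, your IPTG pulse should produce about 50 units without arabinose and 5 with it.

With lacIq, leak might be around 1 unit, or a few in the overnight culture. Three hours of growth plus the pulse dilutes that inherited enzyme roughly twentyfold or more, leaving perhaps 0.1 to 0.2. Fresh leak is itself repressed once S6 and S18 accumulate, because it comes from the same leader. You would therefore compare about 51 with 5.3, still close to tenfold. To reduce that to fivefold, a shared background would have to reach about 6 units, which would require unusually poor lac repression. A sample taken just before IPTG will show this directly.

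Arabinose could also be consumed if your strain metabolises it, but 15 mM is about 2 g/L, and growth to a moderate density is unlikely to exhaust it. The regulatory proteins already made would also persist through the short pulse.

You should expect roughly tenfold lower activity per OD with arabinose, perhaps slightly less than tenfold, while the empty-vector cultures should differ little. Keep the enzyme assay in its linear range and adjust for any arabinose effect seen with the empty vector.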